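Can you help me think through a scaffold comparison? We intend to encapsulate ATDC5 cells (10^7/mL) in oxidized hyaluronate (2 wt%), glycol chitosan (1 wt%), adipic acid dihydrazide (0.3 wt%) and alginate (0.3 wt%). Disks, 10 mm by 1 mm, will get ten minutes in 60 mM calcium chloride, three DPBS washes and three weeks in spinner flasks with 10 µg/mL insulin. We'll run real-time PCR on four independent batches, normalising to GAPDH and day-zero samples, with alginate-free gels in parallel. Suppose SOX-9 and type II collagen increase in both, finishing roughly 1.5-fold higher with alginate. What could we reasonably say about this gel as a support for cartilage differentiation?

I see two comparisons here, each gel against day zero and one gel against the other. Between day zero and week three, the cells gain insulin exposure and time at high density as well as time in the gel. Insulin drives ATDC5 differentiation by itself, so I can't credit the whole rise to the material. That would matter for a claim that the gel induces differentiation, but a support only has to let it proceed, and both gels receive the same insulin.

Does the calcium bath cancel between the gels? It doesn't entirely, because alginate retains calcium, which can influence chondrogenesis. However, 0.3% alginate in a disk of about 80 µL binds roughly half a micromole at most. After three washes, that is small beside the tens of micromoles in a typical flask of medium, so a sustained difference in free calcium seems unlikely. The second network may also change stiffness, swelling and erosion under stirring, but I count those as part of what adding alginate does.

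Then I wonder whether GAPDH cancels. A 1.5-fold difference is only about 0.6 cycles, so a modest reference shift could matter, and GAPDH responds to oxygen. But these are equally thin, mostly water disks, seeded alike and stirred alike, and so little alginate should barely alter oxygen diffusion. Most drift over time should be shared, and I have no strong reason to expect a difference of that size between the gels. A second reference gene would check it cheaply.

I would say that the alginate-containing gel supports chondrogenic marker expression in insulin-treated ATDC5 cells over three weeks, with a modest advantage over the alginate-free gel if the four batches agree. The result wouldn't identify whether mechanics, stability or chemistry provides that advantage, and a claim of cartilage formation would need evidence of deposited glycosaminoglycan and type II collagen protein.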